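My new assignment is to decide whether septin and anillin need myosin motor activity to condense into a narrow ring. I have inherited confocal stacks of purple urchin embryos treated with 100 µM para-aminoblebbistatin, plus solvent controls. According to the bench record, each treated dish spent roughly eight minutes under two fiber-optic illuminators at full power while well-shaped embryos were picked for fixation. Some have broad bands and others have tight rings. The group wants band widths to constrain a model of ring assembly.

The model assumes that myosin was inhibited until fixation, and the picking step puts that in doubt. This supposedly photostable drug can lose its hold on embryos after 5–7 minutes of strong white fiber-optic light, with no washout. Constriction follows promptly. Those tight rings may have formed with working motors, so measuring them could falsely suggest that condensation is independent of myosin activity.

Dropping the tight rings would not help, because I would be selecting on the outcome. I need fresh material.

1. I will prepare 100 µM drug in calcium-free seawater with rapid vortexing and apply it about an hour before cleavage at 10–15°C.
2. I will hold the culture in a dark incubator and take my timing from separate solvent-treated siblings. Any check will be a brief, dim look at a disposable 200–300 µL aliquot.
3. About 20–30 minutes after controls divide, I will fix unexposed embryos under dim light. All picking will happen after fixation.
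4. To test the old handling, I will light a small live portion at full power for 5–7 minutes, and another for eight, leaving the drug in. Each will be fixed alongside a dark partner at the same temperature, with lamp heating monitored.
5. I will stain for septin, anillin, myosin and actin, measure band widths, and record furrows and completed divisions separately.

Only the dark samples will supply the model's inhibited condition. I expect broad bands of clusters there, and concentrated actin and myosin in released furrows. Mild equatorial flattening is compatible with arrest.

I cannot calculate a correction for the inherited stacks, since neither the light threshold nor the fraction responding is established. Even drug inactivation is an inference. I will label those stacks as possibly released and leave them out of the fit.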